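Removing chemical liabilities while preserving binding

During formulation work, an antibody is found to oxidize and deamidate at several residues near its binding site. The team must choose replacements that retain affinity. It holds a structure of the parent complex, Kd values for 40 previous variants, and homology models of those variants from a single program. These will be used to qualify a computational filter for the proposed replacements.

Qualify the modeling program along with the filter's score. Errors from one builder can hide a good score despite a close template, minimization, side-chain repair and averaging. Model the parent and each measured variant about 20 times with each of two builders, including Rosetta, keeping template and minimization fixed. Correlate mean scores with RT ln Kd separately for each builder. Confirm the best combination on withheld variants, since improvement is not assured and the evidence is sparse. Then use that same combination to shortlist several replacements per site for testing.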